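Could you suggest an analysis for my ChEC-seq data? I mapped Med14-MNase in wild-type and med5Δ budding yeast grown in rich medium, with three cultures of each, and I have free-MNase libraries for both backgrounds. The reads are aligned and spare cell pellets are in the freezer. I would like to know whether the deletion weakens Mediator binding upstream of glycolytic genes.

Use those pellets first. Blot for the fusion and free MNase, and overlay the depth-scaled control tracks. The deletion could change how much free MNase is made and how readily it cuts. If control signal doubles, dividing by it invents a twofold binding loss.

If protein levels or control tracks differ, use transcription end sites as your reference. They are accessible, should lack Mediator, and were digested in the same tube as the promoters.

For each gene, sum the 500 bp upstream of the transcription start, respecting strand (U), and the 500 bp centered on its end site (T). Convert to counts per million, average concordant replicates, and exclude genes whose low T makes ratios erratic. Calculate E = log2(U/T), then subtract wild-type E from mutant E. Test the glycolytic genes as a set, since single-gene calls are unvalidated.

Plot free-MNase E alongside, without subtracting it. It should be low and similar in both backgrounds, and well below the wild-type fusion. If it moves as far as Med14 does, you cannot claim altered binding.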